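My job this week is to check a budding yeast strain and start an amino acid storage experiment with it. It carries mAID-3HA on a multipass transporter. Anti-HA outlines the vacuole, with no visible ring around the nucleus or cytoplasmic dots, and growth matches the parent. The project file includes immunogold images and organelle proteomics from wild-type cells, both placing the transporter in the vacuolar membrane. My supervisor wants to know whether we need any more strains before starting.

What could make this staining misleading? A degron can hold up a transporter in the endoplasmic reticulum or Golgi, and good growth would not warn me, because a small working pool may be enough. If this fusion were my only evidence of location, I would make a sister strain with just the epitope and assign the organelle there.

It is not my only evidence, though. The wild-type data put the untagged protein in the vacuolar membrane, and that is where I see the fusion. It has reached its known destination, with no sign of a backlog. Another tagged strain would answer a question that is already settled, so I will tell my supervisor that this one will do for both imaging and depletion.

I will take a vacuolar membrane co-stain for the figure, then blot an auxin time course to find the earliest point of thorough depletion. At that point I will measure amino acid pools in the tagged strain and its parent, each with auxin and with solvent, to separate depletion from tag and drug effects.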